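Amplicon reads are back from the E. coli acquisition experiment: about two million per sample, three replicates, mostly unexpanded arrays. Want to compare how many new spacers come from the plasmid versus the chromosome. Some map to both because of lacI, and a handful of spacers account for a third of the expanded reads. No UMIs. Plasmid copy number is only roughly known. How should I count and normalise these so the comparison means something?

I'd make the main result the plasmid share of unique spacers in each replicate, then report enrichment relative to available DNA separately. Without UMIs, you can't tell whether those abundant spacers reflect repeated acquisition, clonal growth or PCR jackpots.

Extract new spacers from expanded reads, excluding the parental ones, and map to your actual host genome and plasmid together, retaining multiple hits. Collapse by position and strand so sequencing errors don't create extra spacers. Put anything matching both references equally well, including shared lacI, in an ambiguous category, and mask those regions from both denominators. Assigning them all to each source in turn gives you bounds.

Unique counts saturate sooner on a small plasmid, which understates its contribution. Subsample to equal numbers of expanded reads and plot rarefaction curves for each source. Also show read-weighted shares with and without the dominant spacers. If the plasmid curve plateaus, treat its unique share as a likely underestimate and give the read-weighted result more weight. Spacers that dominate all three independent cultures are probably real hotspots, while those dominating just one suggest jackpots.

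For enrichment, divide the plasmid-to-chromosome spacer ratio by the expected ratio, which is plasmid mappable length times copies per chromosome, divided by chromosomal mappable length. For example, a 5 kb plasmid at 20 copies against 4.6 Mb should supply about 2% of spacers. Repeat using PAM counts on both strands instead of length. Calculate across your plausible copy number range, and state the copy number at which enrichment would disappear. If that falls within the range, measure it by qPCR on total DNA from the same harvest, ideally with both origin and terminus probes.

Show all three replicate values and do statistics on their log ratios, since reads aren't independent events. Keep the unexpanded reads for a separate estimate of expansion frequency. If you have only a few hundred unique spacers per sample, size-select the expanded band and resequence.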